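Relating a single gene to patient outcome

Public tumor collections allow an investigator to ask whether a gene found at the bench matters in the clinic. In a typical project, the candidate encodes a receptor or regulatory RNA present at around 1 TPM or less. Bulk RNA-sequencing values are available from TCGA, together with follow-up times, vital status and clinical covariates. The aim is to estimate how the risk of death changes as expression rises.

The important detail is the low abundance. With so few reads, choices of annotation and read assignment may contribute as much variation as biology does. Two standard quantifications of the same patients can correlate as poorly as about 0.4, and one may support an association that the other does not. A single download conceals this dependence. Changing the logarithm or pseudocount is no remedy, because it leaves patients in the same order.

Begin by obtaining two separately processed quantifications. UCSC Xena supplies GDC STAR values as log2(TPM + 1) and legacy RSEM values as log2(normalized count + 1), so neither needs logging. Verify their provenance, since portals often redistribute the same numbers. Name the primary source before looking at outcomes.

Next, match primary tumors by patient, and by aliquot where possible, retaining only patients found in both. Compute Spearman and Pearson correlations and the proportion placed on the same side of the median, for which chance gives about half.

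Within this matched set, convert each source to z = (x − mean)/SD, because their log units are not comparable. Fit one Cox model per source, with continuous expression and identical patients and covariates. If a covariate violates proportional hazards, stratify both models alike.

Report both hazard ratios, their confidence intervals, the agreement statistics, and each pipeline and release. Estimates similar in direction and size are robust to the processing tested. If conclusions differ, keep the primary estimate and describe it as processing-sensitive. Never choose by significance, and remember that significance in only one source does not establish a statistical difference between estimates.

Evidence for this problem is narrow, and 1 TPM is only a rough guide, so measure agreement for each candidate. The comparison cannot identify the more accurate source or exclude specimen differences. Replication requires another cohort and, for microarrays, a platform with a probe for the gene.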